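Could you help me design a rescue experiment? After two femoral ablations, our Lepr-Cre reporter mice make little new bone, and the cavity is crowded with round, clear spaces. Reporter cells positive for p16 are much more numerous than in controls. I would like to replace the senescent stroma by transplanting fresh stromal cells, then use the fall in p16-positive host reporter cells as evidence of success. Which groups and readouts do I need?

Those round, clear spaces suggest adipocytes, which keep the reporter of their stromal ancestors and may hold most of your p16 signal. A graft that merely reduced fat could then look like a cure for stromal senescence.

First, revisit your existing bones. Stain p16 with perilipin and LepR, resolving nuclear ownership in z-stacks because adipocyte rims mimic stroma. Score reporter cells as adipocytes, LepR-positive stroma without perilipin, or other. For each animal, obtain each type's density, its positive fraction, and its share of all positives, and compare these with controls of the same sex. Sorted-cell qPCR is no substitute, as it loses most mature fat cells.

Next, set the hypothesis. Keep stromal senescence as a candidate only if the positive fraction rises within stroma. Test colony formation and osteogenesis either way, since stroma can fail without expressing p16.

Finally, compare grafted, vehicle-injected and sham-operated mice, with new bone as the primary outcome. Track host adipocytes and host stroma separately. Even if positive adipocytes decline, that alone will not show that they hindered repair.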